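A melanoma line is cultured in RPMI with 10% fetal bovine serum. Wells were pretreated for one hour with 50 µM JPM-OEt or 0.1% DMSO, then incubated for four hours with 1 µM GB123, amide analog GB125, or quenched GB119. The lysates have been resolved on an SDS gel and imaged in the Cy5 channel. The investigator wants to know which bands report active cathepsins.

Fluorescent bands arise here by two routes. In the first, an active cathepsin reacts with the probe's warhead. In the second, probe associates with serum albumin, some of which accompanies the cells into the lysate. This route needs no warhead, yet its signal also survives SDS-PAGE, so persistence on the gel cannot distinguish them.

Each lane follows from those routes. GB123 takes both, giving cathepsins B and L at about 24–35 kDa and strong albumin near 66 kDa. JPM-OEt blocks most of the first route, leaving albumin. GB125 can take only the second, so its lane should contain a strong 66 kDa band. GB119 apparently remains quenched on albumin, giving a weak upper band alongside mainly cathepsin L.

The scoring rule is therefore to accept a band only if it fades with inhibitor and is absent with GB125. Integrate each accepted band separately, since summing the lane counts albumin as enzyme. Investigate any cathepsin-sized GB125 band before scoring.

Support comes from one probe family only, so confirm the pattern by viewing your entire gel.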